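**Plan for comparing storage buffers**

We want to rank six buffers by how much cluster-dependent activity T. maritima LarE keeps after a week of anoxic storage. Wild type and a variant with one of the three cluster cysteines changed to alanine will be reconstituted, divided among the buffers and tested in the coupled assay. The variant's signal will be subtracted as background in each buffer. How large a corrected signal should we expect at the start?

**Review**

Measure the reconstituted variant's activity before using it as background, and budget for a triple substitution. Single-ligand variants of LarE retain about two-thirds of the coupled signal, so your subtraction would leave only about a third. You would be removing real activity, and any buffer effect on the variant would distort the ranking.

A final spectrum would give no warning, because the reconstituted variant absorbs much like wild type. Add an A410/A280 reading at 100 μM directly after aerobic purification, with handling and air exposure matched. The variant should reach only about half the wild-type ratio there. Scan again after parallel reconstitution and desalting.

Next, with the proteins kept anoxic, compare the variant with a blank lacking enzyme and a range of wild-type concentrations. If it is active as expected, construct the pairwise doubles and the triple and check that activity falls progressively. The triple should be nearly inactive, leaving most of the wild-type signal after correction. Verify its folding and record its reconstituted absorbance.

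Use the validated triple to define background and, since the assay is nonlinear, rank the buffers by equivalent wild-type concentration.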